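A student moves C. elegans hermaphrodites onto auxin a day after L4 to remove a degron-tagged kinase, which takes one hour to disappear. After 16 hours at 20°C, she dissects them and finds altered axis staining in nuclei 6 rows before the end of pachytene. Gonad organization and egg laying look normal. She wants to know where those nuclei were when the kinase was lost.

Germline nuclei lose speed during prophase. They cover about 1.2 rows per hour early on, 0.79 from 20 rows before pachytene ends, and 0.57 from 12 rows before it ends.

**1. Where were her nuclei when depletion was complete?**

Work backward through the 15 hours without kinase, one region at a time. Going from row 6 to row 12 uses 6 ÷ 0.57 = 10.5 hours. The remaining 4.5 hours account for 4.5 × 0.79, or about 3.5 rows. They were near row 15 or 16, halfway through mid-pachytene.

**2. What would one row per hour have told her?**

It gives row 21, wrongly implying that the kinase was absent throughout mid-pachytene. That rule averages movement from meiotic entry onward and overstates distance here by about half.

**3. How can she verify the estimate?**

Because the rates rest on limited data without auxin, she should photoconvert three rows of H2B::Dendra2 nuclei with 405 nm light and reimage after 10 hours on auxin. The band center's displacement divided by time gives the local rate. She needs at least five gonads per region and biological replicates.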